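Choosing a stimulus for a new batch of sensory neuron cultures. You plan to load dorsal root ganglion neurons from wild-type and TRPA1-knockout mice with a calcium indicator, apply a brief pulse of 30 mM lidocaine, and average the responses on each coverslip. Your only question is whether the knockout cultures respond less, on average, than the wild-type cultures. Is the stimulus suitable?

Yes. This concentration causes trouble when the readout is CGRP release from sciatic nerve, where it recruits a channel-independent route and even TRPA1/TRPV1 double knockouts resemble wild type. In calcium imaging it also hides the loss of TRPV1 alone. You, however, are imaging TRPA1 knockouts, whose average response remains clearly smaller than wild type at 30 mM. Expect some residual signal, since part of the calcium response needs neither channel. Keep the 30 mM pulse, treat both genotypes identically, and compare their baseline-subtracted averages as planned.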